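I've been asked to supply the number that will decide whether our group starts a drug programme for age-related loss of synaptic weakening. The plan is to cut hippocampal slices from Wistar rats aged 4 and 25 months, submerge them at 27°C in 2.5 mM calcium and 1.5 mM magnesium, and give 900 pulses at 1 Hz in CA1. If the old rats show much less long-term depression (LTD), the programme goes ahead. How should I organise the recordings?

My number will depend on how long ago the slices were cut. This LTD takes hours to emerge. At 3–5 hours, old slices give about half the adult amount or less, and by 5–7 hours they have largely caught up. A daily average would hide that early deficit, and neither window necessarily represents the living brain.

I'll call dissection time zero, log every train's start, and balance those times across ages within both windows. The group will get two separately analysed age comparisons, one for 3–5 hours and one for 5–7.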